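A brain imager would naturally assume that manganese injected into mouse cortex shows up best in distant targets after a long wait. Yet even brainstem targets can brighten within hours and dim by the next day, probably because transport is quick and removal outruns the dwindling supply. A next-day scan understates them.

What I take from this reading is that a signal can arrive sooner than expected and drain away once nothing replenishes it.

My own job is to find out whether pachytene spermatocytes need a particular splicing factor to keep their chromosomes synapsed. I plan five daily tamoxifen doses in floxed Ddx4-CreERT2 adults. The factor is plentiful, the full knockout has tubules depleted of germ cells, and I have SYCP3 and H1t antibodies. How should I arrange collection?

Tamoxifen is my injection, and protein-negative cells are my signal. Death would be the removal, and arrested precursors the failing supply. A long wait could leave only cells that escaped deletion, whose intact synapsis would make the factor look dispensable.

Unlike the imager, I can't revisit an animal, so I need separate groups at 0, 2, 4, 6 and 8 days after dosing. Even plentiful protein can leave nondividing spermatocytes in days, with the negative share cresting and then sinking as they die. I'll count H1t-positive pachytene cells per tubule and co-stain for the factor, then use the first day when most lack it and counts still resemble treated controls.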